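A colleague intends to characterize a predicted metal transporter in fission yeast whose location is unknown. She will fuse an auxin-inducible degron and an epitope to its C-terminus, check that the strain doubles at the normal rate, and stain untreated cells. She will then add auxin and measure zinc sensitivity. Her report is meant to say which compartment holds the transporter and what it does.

The plan needs a second strain, because normal doubling doesn't guarantee correct location. One putative Toxoplasma transporter appears misplaced as a degron fusion in healthy cells, at a terminus that tolerates small tags. The cause is unknown, as is whether yeast proteins behave similarly. She should check by imaging a small-epitope knock-in beside the untreated degron strain at matched stages, with a compartment marker and a long exposure. If they disagree, she should provisionally report the small tag's location, and use the degron for depletion once degron-free rescue and an independent knockdown confirm the phenotype.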